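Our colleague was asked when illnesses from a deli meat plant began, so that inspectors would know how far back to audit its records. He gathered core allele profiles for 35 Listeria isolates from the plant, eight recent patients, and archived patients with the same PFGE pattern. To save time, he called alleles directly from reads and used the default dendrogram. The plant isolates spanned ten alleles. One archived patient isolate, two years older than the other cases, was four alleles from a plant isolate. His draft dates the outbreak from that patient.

The start date depends entirely on one isolate whose membership has not been established. A lineage can reach several unconnected producers, so someone infected elsewhere may carry an isolate closer to the plant's isolates than some of those are to one another. If the default dendrogram is UPGMA, it offers little reassurance. It assumes equal evolutionary rates and can join a nearby outsider before a divergent member. The draft needs the following revisions.

1. Keep all the plant isolates, which distinguish shared variants from individual ones. Add known unrelated PFGE matches and an outgroup of the same sequence type with a different pattern.

2. Call alleles from assemblies too, merge the two sets into summary calls, and ignore missing loci pairwise. Read-only core calls can misplace an isolate even with a suitable tree, possibly because decisive loci go uncalled.

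3. Build a neighbor-joining tree, which allows rates to differ, and root it on the outgroup. This is the central change. Retain the early patient provisionally only if the isolate lies within the clade of plant isolates and linked cases. Show the distances alongside.

4. Confirm with whole-genome MLST, SNPs, or both. For SNPs, map to a close, preferably closed reference, filter variants occurring three or more to 1,000 bases, and build a bootstrapped maximum likelihood tree. Recount the SNPs without the outgroup.

5. Verify that the unrelated controls fall outside, since experience with this approach is narrow and neighbor joining may not always succeed. List the variants separating each excluded isolate from all members, expecting perhaps only a handful. Inspect reads where methods disagree, as they treat indels, repeats and intergenic changes differently.

6. Review the early patient's food history against the plant's distribution records.

He should then date the outbreak from the earliest supported member. If the archived case remains unresolved, the inspectors should receive both dates and the reason for the uncertainty.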